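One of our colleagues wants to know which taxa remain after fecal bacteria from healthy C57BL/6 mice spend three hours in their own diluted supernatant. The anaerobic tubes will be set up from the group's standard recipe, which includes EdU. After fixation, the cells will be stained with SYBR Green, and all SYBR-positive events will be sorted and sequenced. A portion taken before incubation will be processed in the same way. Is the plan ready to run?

A total DNA stain marks cells whether or not they have copied their DNA during the incubation. That is what determines which cells enter this data set.

Diluted supernatant becomes a problem when the sort depends on EdU. Mouse fecal bacteria show essentially no EdU labeling in it, leaving the positive gate empty. Someone collecting replicating cells should therefore mix the supernatant 1:1 with reduced BHI and label with 20 µM EdU for three hours.

Here, the only fluorescence gate is SYBR Green. Cells will be collected regardless of EdU incorporation, so missing label cannot affect the answer. Adding broth would actually change the question, because the colleague wants to know what remains in supernatant itself. The identically processed starting portion is the appropriate comparison for that purpose, and sequencing some sheath fluid will provide the usual contamination check.

The colleague should run the experiment in unsupplemented supernatant as planned, and report the taxa detected afterward as the ones that remain.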